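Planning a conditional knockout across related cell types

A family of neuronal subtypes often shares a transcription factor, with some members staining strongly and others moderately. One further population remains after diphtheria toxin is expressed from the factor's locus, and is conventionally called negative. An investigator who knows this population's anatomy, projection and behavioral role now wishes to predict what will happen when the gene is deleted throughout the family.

The customary prediction is that the survivors will be unchanged, but this treats a life-or-death threshold as a measurement of expression. A weakly active locus may yield a sublethal amount of toxin while normally supplying enough factor to influence the cell.

The first and most important step is therefore to measure the transcript. Identify the population by retrograde labeling in control animals and perform fluorescent in situ hybridization. For each cell, calculate mean intensity minus background, using knockout tissue to establish specificity. If sensitive assays find nothing, the prediction of no direct effect stands.

Second, order the subtypes by expression and find traits that follow that order. Where the survivors express the gene, predict movement toward the low-expression end. If less factor accompanies smaller arbors, even the smallest subtype can become smaller. Expect partial changes that leave subtypes recognizable and spare some traits.

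Third, record cell positions and compare equivalent regions, asking whether the greatest changes occur where expression is normally strongest. Check markers and stratification before dismissing unusual cells as mislabeled.

Fourth, measure how well the behavior is performed. For photoentrainment, collect three weeks of wheel running under a 12:12 cycle at 100 lux and use the last eight days. Weakening appears as a reduced chi-square periodogram peak, earlier and less consistent onsets, and an increased light-phase fraction (light-phase counts divided by all counts). Period and overall activity should change little.

Finally, count the cells, because selective loss can mimic altered morphology.

This reasoning rests on limited evidence from one factor, and sublethal toxin expression is inferred. Use pilot data to estimate effect sizes, and projection-restricted deletion to establish that the effects arise from gene loss in the survivors themselves.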